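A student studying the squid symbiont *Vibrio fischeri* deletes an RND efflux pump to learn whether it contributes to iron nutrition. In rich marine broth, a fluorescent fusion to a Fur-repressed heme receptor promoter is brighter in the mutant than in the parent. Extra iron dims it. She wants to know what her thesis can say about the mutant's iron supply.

**1. Does the brighter signal establish iron shortage?**

It does not, because a promoter can answer to several regulators. In efflux-deficient *V. cholerae* in LB, the envelope stress regulator CpxR raises the heme receptor gene *hutA* while other Fur targets stay level. That may not transfer to *V. fischeri*, so she must establish what else controls her promoter.

**2. Why does dimming by iron leave the question open?**

Iron strengthens Fur repression, but it can also shut off Cpx, presumably by stopping production of a siderophore that efflux mutants retain. Either cause predicts dimming. Removing siderophore synthesis can likewise quiet Cpx.

**3. Which experiment would support a conclusion?**

She should add about three Fur targets from separate operons and a Cpx activity reporter. She should assay them in the parent, the mutant and a *cpxR* deletion of each, confirming with a chelator that the Fur reporters respond. Several mutant-to-parent ratios remaining above one without CpxR support Fur derepression. A lone rise requiring CpxR gives no evidence of iron limitation in that broth.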